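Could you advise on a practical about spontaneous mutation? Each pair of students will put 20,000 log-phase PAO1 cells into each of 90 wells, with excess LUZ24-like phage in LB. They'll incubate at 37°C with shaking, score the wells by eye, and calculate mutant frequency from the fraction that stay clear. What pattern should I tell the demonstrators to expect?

Possibly growth in every well. The exercise assumes that all non-mutants die, yet vulnerability can depend on how cells are fed. When the structure that a killer recognises is sparse, ordinary cells get through as well. PAO1 can largely withstand these phages in LB, probably because growing cells expose little of the receptor, Psl. Your students would score those cells as mutants, and with no clear wells they couldn't calculate anything.

Whether mutants can be selected may therefore hinge on the medium. Not every lab sees this, so rehearse it. Compare LB with MOPS containing 20 mM acetate, calcium and iron, using 10⁵ CFU/mL with and without phage at MOI 1 for 24 hours. If acetate gives clearing, expect around half the class's wells to stay clear at 36–48 hours, and supply it for the starter cultures, the wells and any retesting of survivors.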